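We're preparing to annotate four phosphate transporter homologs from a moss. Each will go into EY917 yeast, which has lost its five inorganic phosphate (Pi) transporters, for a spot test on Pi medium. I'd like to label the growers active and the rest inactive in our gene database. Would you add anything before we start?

Yes, add plates containing Pi plus 1 mM glycerol-3-phosphate (G3P), and others containing just G3P. Include vector-only cells and a confirmed transporter throughout. Your test would overlook a homolog that fails on Pi but outgrows the vector on both sources. That does happen, though the case rests on how plates look for one eucalyptus protein, EgPT8. Treat an advantage requiring Pi as possible weak transport until tracer uptake settles it. Enter "no detectable activity" only where the controls succeed and the homolog gains nothing with or without G3P.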